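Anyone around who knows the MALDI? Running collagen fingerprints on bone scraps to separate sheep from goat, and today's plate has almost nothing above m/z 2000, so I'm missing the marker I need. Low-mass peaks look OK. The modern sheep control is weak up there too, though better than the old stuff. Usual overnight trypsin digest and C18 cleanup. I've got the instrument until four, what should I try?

The weak control points to settings or shared prep, with degradation making the old samples worse. Shoot the peptide calibrant first to tell which.

1. If it's also weak above 2000, reload a known good reflector method covering 800 to 3500, raise laser power gradually, sum more shots and recalibrate.

2. If that fails, or the calibrant is fine, respot the control with fresh CHCA, neat and diluted 1:5 and 1:10 to relieve suppression.

3. If it's still weak, large peptides may be stuck on the C18. Clean up leftover digest, eluting with fresh 50% acetonitrile in 0.1% TFA, then 70 to 80%.

Once the control shows 3033, rerun the scraps (goat gives 3093). If time runs out, freeze the digests and record unresolved samples as sheep/goat.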